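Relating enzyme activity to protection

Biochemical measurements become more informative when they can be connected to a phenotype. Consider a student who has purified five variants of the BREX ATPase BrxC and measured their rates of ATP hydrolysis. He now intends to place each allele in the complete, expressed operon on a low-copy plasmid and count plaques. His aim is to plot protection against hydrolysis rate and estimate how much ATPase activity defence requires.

Such a plot is meaningful only if the plasmids differ at the intended residues and nowhere else. If the system protects about a hundredfold, one unnoticed frameshift can lower a point by two orders of magnitude and create a false threshold.

The chief safeguard is the choice of the first host. Cloning strains are valued for high competence, recA deficiency and a lack of methylation-dependent restriction, but none of these ensures tolerance of a defence system. BREX assemblies can emerge from DH10B uniformly inactivated, yet be recoverable intact in an assay strain such as ER2683. Selection against the active system is a plausible cause. The evidence is slender, however, and neither strain's behaviour should be assumed for other operons.

The student should use a host in which his wild-type operon is known to remain intact and restrict phage. Lacking one, he should introduce a wild-type assembly into several strains and choose by the share of clones that are both correct and active.

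Each allele is first made and verified in a single-gene plasmid. It is then amplified, as are two overlapping fragments covering the rest of the operon plasmid. The three products are gel-purified, assembled and transformed directly into the tolerant host. After recovery, a pACYC vector with the chloramphenicol marker is selected at 25 µg/mL. Several colonies per allele undergo whole-plasmid sequencing, and verified stocks are kept in that host.

A parallel wild-type assembly makes failures interpretable. Damage in both wild type and mutant implicates the host, damage confined to the mutant implicates the allele, and a repeated identical error implicates a primer or template. Persistently varied damage warrants a new host before more colonies are screened.

Plaque assays then compare each variant with wild type, empty vector and a brxC deletion in at least three biological replicates. The value to plot against hydrolysis rate is the empty-vector titre divided by the variant's titre.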